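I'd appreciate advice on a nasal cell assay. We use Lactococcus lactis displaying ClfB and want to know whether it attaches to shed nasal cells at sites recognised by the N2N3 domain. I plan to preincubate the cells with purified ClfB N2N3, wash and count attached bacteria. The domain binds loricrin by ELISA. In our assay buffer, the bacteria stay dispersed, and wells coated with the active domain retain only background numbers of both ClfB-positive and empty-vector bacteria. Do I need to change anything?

Go ahead with ClfB N2N3 as your blocker, and read the counts in the ordinary way. An adhesin's own domain can mislead when it self-associates, because it may cover host ligands while giving bacteria something new to hold. That would call for a different adhesin sharing the ligand. Your coated wells already address this concern, since the immobilised domain does not capture ClfB-positive bacteria in your buffer.

Collect cells from at least three donors and divide each sample among buffer, ClfB N2N3 and a related nonbinding domain such as ClfA N2N3. Begin with 6 µM of each protein for 40 minutes at room temperature. Wash, then incubate with bacteria for an hour at 37 °C, including the empty-vector strain for background. Have someone unaware of the treatments count at least ten cells per condition, and express each donor's result as 100 × treated mean / buffer mean.

A reduction specific to ClfB indicates that the bacteria use sites recognised by that domain, although it will not distinguish loricrin from cytokeratin 10. If counts hold steady, confirm that the aliquot is active and try a concentration series.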